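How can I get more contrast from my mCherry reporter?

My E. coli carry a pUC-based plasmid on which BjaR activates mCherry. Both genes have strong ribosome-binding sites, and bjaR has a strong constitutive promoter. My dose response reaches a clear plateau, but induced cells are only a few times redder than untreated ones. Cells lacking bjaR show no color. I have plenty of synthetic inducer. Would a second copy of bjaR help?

Strongly expressed from a high-copy plasmid, BjaR can be so overabundant that it both activates without inducer and holds down the induced plateau. Another copy would probably make matters worse. Instead, give bjaR a ribosome-binding site with roughly 1% of its present strength, such as BBa_B0033, and leave mCherry's alone. Background should fall sharply, and the plateau may rise severalfold. You will need more inducer for a half-maximal response, but you have plenty. The gain isn't established for every construct, so repeat your titration and compare baseline and plateau separately.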